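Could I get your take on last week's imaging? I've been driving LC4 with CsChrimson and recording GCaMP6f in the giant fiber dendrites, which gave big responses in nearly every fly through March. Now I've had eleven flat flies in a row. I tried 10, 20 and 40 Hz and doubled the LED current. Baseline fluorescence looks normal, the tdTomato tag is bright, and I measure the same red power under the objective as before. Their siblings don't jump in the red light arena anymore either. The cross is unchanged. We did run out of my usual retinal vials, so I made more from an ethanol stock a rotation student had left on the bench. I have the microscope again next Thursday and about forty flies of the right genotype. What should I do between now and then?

My best bet is that the retinal has gone off. All-trans retinal degrades with light, warmth and air, and CsChrimson needs it to work. The siblings failing in the arena point to the flies rather than the microscope, and the tdTomato tag stays bright with or without retinal. The stock may also have been more dilute than you assumed, but the fix is the same.

1. Today, order fresh all-trans retinal or borrow some that is currently working. Make a 100 mM stock in ethanol under dim light, and store small, foil-wrapped aliquots at -20 °C.

2. Make food at about 0.4 to 0.5 mM, adding the retinal once the melted food has cooled to just above setting.

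3. Move about thirty flies onto it and leave ten on the suspect food. Adult feeding is enough, so your existing flies are usable. Keep them dark for at least three days, ideally five, with fresh vials every two days or so.

4. Set up a backup cross now. It won't be ready by Thursday, but it limits the delay if this fails.

5. A day or two before imaging, test both groups in the arena. If only the freshly fed flies jump, you have your answer. Return the jumpers to retinal food in the dark.

6. On Thursday, start with those jumpers at your March settings, including the original LED current. Image a couple of flies from the suspect food too if time allows.

If neither group jumps, try another Chrimson line on the same new food. It is worth starting a vial of one alongside yours now. If that line responds, check your parental stocks for contamination and confirm that the tdTomato really is in LC4. If it also fails, check the new food and the arena light.

Finally, flag every experiment that used the suspect vials, including anyone else's, since those negatives can't be interpreted.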